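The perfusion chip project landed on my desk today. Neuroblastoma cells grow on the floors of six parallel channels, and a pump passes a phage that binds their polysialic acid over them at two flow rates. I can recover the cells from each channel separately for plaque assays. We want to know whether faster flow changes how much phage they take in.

Flow could change surface loading, which would masquerade as entry. Pumping acid through risks injured cells with phage still stuck on, and protease would leave some particles infectious. Free receptor should dislodge them gently. I'll perfuse fresh medium carrying 1 mg/mL polysialic acid three times, holding each for five minutes at 37 °C, and flush five times with PBS. Each channel's harvest gets split equally, with only half lysed. I'll subtract the intact half's titer, which must be comparatively small. Since chips need their own validation, I'll check that a channel loaded at 4 °C strips to background.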